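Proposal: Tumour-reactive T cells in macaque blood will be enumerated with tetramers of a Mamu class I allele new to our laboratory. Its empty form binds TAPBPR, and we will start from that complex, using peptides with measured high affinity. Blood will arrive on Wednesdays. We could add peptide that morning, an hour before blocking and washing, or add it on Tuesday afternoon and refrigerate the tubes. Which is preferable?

Review: One might doubt that a macaque molecule will accept this chaperone, but you have established that it does.

The schedules differ in how long a ligand gets to oust a protein guarding its site. When the guard itself weakens ligand binding, even a large excess may act slowly, and later washes cannot finish the job.

If your allele releases TAPBPR reluctantly, Wednesday's tetramers would stain weakly and could undercount responding cells. Its speed is unknown: human HLA-A*02:01 can finish in an hour at room temperature, whereas mouse H-2Dd keeps TAPBPR through that much loading time and exhaustive washing, and then needs about 2.5 times more tetramer for half-maximal staining.

Choose Tuesday, and follow what works for H-2Dd. Use a tenfold molar excess of peptide overnight at 4 °C, then block and wash with about 1,000 volumes of PBS. Before the first shipment, verify by SDS-PAGE, against a no-peptide control, that the 45–50 kDa chaperone band disappears. Move to same-day loading only if a time course shows complete loss of that band within the hour.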